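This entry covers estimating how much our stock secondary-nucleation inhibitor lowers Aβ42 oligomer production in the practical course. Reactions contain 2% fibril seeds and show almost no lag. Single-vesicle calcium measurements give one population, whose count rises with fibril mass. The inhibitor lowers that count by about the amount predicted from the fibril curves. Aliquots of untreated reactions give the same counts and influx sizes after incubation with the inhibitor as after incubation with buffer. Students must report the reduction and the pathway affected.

1. Check whether the inhibitor silences existing oligomers. That is how inhibition can misidentify a primary product as secondary, and the usual warning is a loss greater than the kinetics predict. Here, incubation with the inhibitor leaves preformed material fully active, so the ordinary comparison of counts is appropriate.

2. Take treated and control counts at each reaction's own half-time. The inhibitor slows aggregation, so equal clock times would compare different stages.

3. Use a common dilution at which no more than 10–20% of vesicles respond, and subtract the buffer blank. This keeps multiple hits on one vesicle uncommon and makes counts roughly proportional to active oligomer abundance.

4. Calculate the fractional reduction as 1 − (treated count/control count), using equal numbers of vesicles. Give the spread across independent reactions, since aggregation varies between preparations.

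5. Report the result as reduced production of active oligomers by secondary nucleation. Their timing, their presence in seeded reactions and the size of the decrease all support this reading. Keep the word "active", because oligomers that admit no calcium go uncounted.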